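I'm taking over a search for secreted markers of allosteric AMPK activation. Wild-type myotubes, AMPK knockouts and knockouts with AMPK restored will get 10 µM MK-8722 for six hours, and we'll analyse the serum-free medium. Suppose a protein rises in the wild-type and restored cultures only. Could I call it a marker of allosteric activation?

The obvious objection is a quirk of the knockout clone, but the restored line answers that. What bothers me is an exposure sized to guarantee a signal, since cells can be harmed well after they've given all the signal needed. Cerebellar interneurons expressing a calcium indicator are bright within days, yet can degenerate, nobody knows why, before the usual three-week wait ends.

My myotubes needn't die to mislead me. This concentration cuts respiration within an hour, and a resulting rise in AMP would also activate AMPK. Both routes vanish in the knockout and return with rescue. I could claim AMPK dependence, but might be advertising a marker of energy stress.

To claim more, I need the minimum dose that strongly phosphorylates ACC and raptor. About 1 µM is my guess, but six hours may shift the window, so I'll test 0.1–10 µM at that duration beside phenformin, flagging any rise in AMPK phospho-Thr172. Then I'll compare cells carrying wild-type or AMP-insensitive R299G γ1 subunits. A true allosteric marker should still rise in the mutant.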